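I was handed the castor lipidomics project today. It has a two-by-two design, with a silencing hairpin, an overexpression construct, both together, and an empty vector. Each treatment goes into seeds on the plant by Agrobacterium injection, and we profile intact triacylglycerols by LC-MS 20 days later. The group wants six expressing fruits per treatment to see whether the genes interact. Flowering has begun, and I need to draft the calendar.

My instinct is to inject early so that silencing precedes oil deposition. But the mass spectrometer needs seeds that have lasted 20 days, and injecting at 20–30 days after pollination would cost me virtually all of them. By day 50, little synthesis remains to alter. I will tag flowers now, inject around day 40, when oil is made fastest, and collect on day 60.

I will keep the total optical density at 0.2, including for the mixture, and vent each seed with a second hole before delivering about 300 µL. I should still expect a good half to abort. If 40% survive and, as a guess, 75% of those express, I need 6 ÷ (0.4 × 0.75) = 20 fruits per treatment. The combination may need more.

I will confirm expression and log losses by treatment, because uneven survival could mimic an interaction. Existing oil will also dilute the effects. Since the timing is not widely verified, I will first cut open spares to check that they are filling and not drying.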